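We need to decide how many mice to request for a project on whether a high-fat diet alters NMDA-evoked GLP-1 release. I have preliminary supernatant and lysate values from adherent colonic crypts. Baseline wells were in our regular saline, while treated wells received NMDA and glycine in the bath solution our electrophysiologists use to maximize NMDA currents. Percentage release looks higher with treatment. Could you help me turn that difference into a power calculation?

Check the bath recipe before using that difference. It probably omits Mg²⁺, and plated crypts can come loose rapidly in such solutions despite the calcium. Lost cells shrink the denominator of 100 × supernatant / (supernatant + lysate), so you could be sizing the project around an artefact. Look for reduced total GLP-1 in treated wells.

This detachment is not well quantified, so test it directly. Run spare wells through your complete protocol with 1.2, 0.6, 0.3 or 0.1 mM Mg²⁺ during stimulation, always washing with 1.2 mM. Photograph and count identical fields before and afterwards. Stay at 1.2 mM unless a lower level preserves attachment and leaves LDH leakage, basal release and the forskolin/IBMX response unchanged.

Then repeat vehicle and NMDA in the same buffer with matched glycine, checking attachment and spinning the supernatants. Residual channel block may hide a real response, in which case try modest KCl depolarization in both groups.

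Base the power calculation on the new between-mouse variation in NMDA response and the smallest diet effect that would matter, counting each mouse as one replicate.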